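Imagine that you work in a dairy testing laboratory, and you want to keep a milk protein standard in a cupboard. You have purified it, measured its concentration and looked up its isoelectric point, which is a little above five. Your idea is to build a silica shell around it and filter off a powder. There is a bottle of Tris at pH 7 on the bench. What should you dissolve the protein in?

Try 50 mM glycine at pH 7.4, on its own, and keep an eye on the pH. It can get nearly all of an acidic protein into the silica. With Tris, your filter may come up empty, and even fusing on a basic domain may not save you. Add magnesium and you may see plenty of solid while most of your protein goes down the drain. Now, the evidence for glycine is slim, so test both buffers in small tubes. Spin, wash, assay the liquids, and choose whichever leaves the least protein behind.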